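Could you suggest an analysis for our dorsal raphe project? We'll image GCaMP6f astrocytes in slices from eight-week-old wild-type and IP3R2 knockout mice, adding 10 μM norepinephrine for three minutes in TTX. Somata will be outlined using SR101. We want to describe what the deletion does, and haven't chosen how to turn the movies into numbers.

You'll be measuring a pathway with one component gone and its close relatives intact. Whatever output remains in such a system may differ in form as well as strength, so an analysis built for normal signals can misreport it.

For IP3R2, the warning comes from the ventral tegmental area. Most knockout somata there can keep responding, probably via other IP3 receptors, with a plateau around one third as high as the wild-type oscillations. A responder count would call that nearly normal, while a peak detector with a moving baseline could call it silence. The evidence is thin, and I can only suspect the same of the raphe.

Begin with wild types and make sure they respond. In the tegmental area, some labs get robust responses and others don't, without a known explanation. If yours are flat, test hippocampal slices before interpreting any knockout.

Calculate ΔF/F0 from a fixed pre-drug baseline. Mark onset where the whole-field signal exceeds its baseline mean by two standard deviations, and take each soma's maximum and area under the curve over the next minute. Plot the full traces as well, to check that this window suits the raphe and to compare shapes. If knockout peaks merge into a plateau, leave frequency out.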